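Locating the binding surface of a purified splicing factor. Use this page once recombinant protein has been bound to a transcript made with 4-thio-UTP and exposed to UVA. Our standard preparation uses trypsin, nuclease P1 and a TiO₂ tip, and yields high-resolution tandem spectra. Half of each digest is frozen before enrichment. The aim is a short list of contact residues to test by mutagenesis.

1. However small the search, include the nucleotide with two phosphates, C9H12N2O11P2 (+385.9916 Da), beside the monophosphate, C9H11N2O8P (+306.0253 Da). Both have lost H₂S. Assuming one phosphate per nucleotide from P1's specificity can hide your largest group of crosslinks.

2. Try dinucleotides in an exploratory run and retain those with persuasive spectra. Their masses differ from the diphosphate's, so they cannot replace it.

3. Allow attachment anywhere, two or more missed cleavages, and partial or complete adduct loss from fragments. Crosslinks hinder digestion, and nucleotides fragment readily.

4. Search without protein phosphorylation. Before choosing a residue to mutate, require several ions showing that the peptide's serines, threonines and tyrosines lack phosphate, since precursor mass cannot locate the second one.

5. Give the frozen half lambda phosphatase, which acts poorly on nucleotides, then enrich and measure it. Surviving diphosphate matches support a nucleotide-bound phosphate, provided a separate search shows that ordinary phosphopeptides were depleted. Spike some in beforehand if necessary.

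6. Record which form leads. The diphosphate's prevalence rests on narrow evidence and may differ in purified complexes.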